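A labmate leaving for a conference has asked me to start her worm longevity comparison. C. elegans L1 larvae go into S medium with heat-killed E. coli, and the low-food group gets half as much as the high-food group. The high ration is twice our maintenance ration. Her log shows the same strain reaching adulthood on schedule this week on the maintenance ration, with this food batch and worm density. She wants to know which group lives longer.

Halving heat-killed food makes me pause, because dropping below a proven ration can leave larvae arrested as dauers. In that case I would restrict only adults or run a pilot. Here, however, half of the high ration is exactly our maintenance ration, and her log already shows larvae maturing on it with the same batch and density. Neither group goes below what is known to work. I will seed both today as written, confirm adulthood as always, and score survival on her schedule.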